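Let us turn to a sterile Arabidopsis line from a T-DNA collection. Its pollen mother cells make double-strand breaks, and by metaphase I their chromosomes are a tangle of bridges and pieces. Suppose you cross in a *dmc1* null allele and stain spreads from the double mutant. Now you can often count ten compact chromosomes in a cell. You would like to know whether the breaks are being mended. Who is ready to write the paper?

Before you write, remember that each of those bodies is two chromatids held together. One can be broken and still look whole, probably because its sister acts as a splint. The last cohesion is released at anaphase II, so count fragments then or in early telophase II, in the double mutant, both singles and wild type. Next, count seeds per silique. Full repair should bring both measures close to *dmc1*, which is itself poorly fertile. If pieces appear in nearly every late cell, you have a milder phenotype with defective repair.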